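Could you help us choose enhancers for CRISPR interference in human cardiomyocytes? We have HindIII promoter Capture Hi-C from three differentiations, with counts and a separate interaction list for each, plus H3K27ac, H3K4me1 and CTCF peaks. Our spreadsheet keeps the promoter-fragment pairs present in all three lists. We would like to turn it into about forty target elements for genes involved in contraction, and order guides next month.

Rebuild the spreadsheet first, because it probably omits many good targets. Sparse sampling moves a loop's call between nearby fragments even in good replicates. Exact agreement can be below 10% with ChiCMaxima. GOTHiC approaches 50%, but its calls may overlap active chromatin less often.

1. Return to the full lists and exclude trans and bait-to-bait contacts.
2. Measure each call's distance to the closest call for that promoter in each other differentiation.
3. Set a tolerance from those distributions, trying 20 kb first, and retain calls supported in all three. Record exact and tolerant agreement with their denominators. For CHiCAGO, use a joint run as the final list.
4. Since this works unevenly across labs, compare the old and new lists for enrichment. For each mark, divide the fraction of other ends overlapping peaks by that fraction among all mappable non-bait fragments. Treat enrichment as indirect support.
5. Treat each retained contact as a region, since 20 kb cannot resolve individual enhancers. Choose your forty elements from the H3K27ac peaks inside those regions, and target neighboring peaks separately.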